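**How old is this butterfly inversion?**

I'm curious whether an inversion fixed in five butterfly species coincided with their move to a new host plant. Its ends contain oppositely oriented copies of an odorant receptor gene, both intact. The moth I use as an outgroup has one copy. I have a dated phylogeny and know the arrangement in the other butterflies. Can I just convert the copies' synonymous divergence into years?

**Best answer**

Converting divergence is the usual shortcut, but it dates the duplication, which may be much older. Inversions can split existing tandem pairs and reverse one member, mimicking duplication by staggered breaks. That happens too often to wave away, and your moth could have diverged before the pair formed.

Compare the host shift with the branch joining your five species' common ancestor to their split from the closest uninverted butterflies. Keep the divergence date as a rough ceiling, assuming no gene conversion. Adopt it only if it fits that branch and the ends show staggered-break signatures, such as duplicated intergenic DNA and gene fragments. Two intact receptors suggest an older pair.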